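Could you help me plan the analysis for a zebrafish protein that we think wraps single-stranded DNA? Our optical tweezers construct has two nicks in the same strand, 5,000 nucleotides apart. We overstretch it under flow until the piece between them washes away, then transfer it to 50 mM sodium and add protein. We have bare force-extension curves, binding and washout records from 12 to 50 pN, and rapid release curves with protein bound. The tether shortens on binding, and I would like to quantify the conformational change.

Your traces arise because the instrument adjusts bead separation to maintain force as protein changes the tether's extension. That change can come from a new conformation or, when a peeled complement remains attached, from protein coupling the strands so that they share the tension. Your complementary segment washes away before protein arrives. The region under study has no second strand to recruit, so you can analyze its shortening directly as conformational change.

First, establish the baseline. Subtract the extension of the flanking duplex, divide by 5,000 and fit x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S). With kT at 4.11 pN·nm, expect approximately 0.565 nm/nt for contour length L, 0.72 nm for persistence length p and 800 pN for stretch modulus S.

Second, measure the difference between baseline and bound plateau at every force. Plot it against force, expecting real compaction to weaken as you pull harder.

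Third, work out how full the strand is. Washout gives koff, and the approach to the plateau at concentration c gives kobs. Calculate kon = (kobs − koff)/c, then occupancy = c/(c + koff/kon). Raise the concentration where occupancy is low. If the protein forms oligomers that will not wash off, obtain the rates with an oligomerization-deficient variant.

Fourth, fit the rapid release curves, using those in which binding had equilibrated at high force. This separates contour length from persistence length. A reduced contour length would be consistent with wrapping, whereas a change confined to persistence length would point toward altered flexibility or bending.

Finally, take care wherever those curves fall below about 10 pN. Bare DNA forms secondary structure there, and a protein that opens it adds extension that can mask compaction. Model that contribution or fit above this range, then report both lengths with the occupancy.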